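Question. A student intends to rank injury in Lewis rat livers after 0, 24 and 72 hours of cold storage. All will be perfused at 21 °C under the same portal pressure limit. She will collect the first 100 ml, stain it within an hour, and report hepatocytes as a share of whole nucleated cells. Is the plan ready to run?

Model answer. One might fear that unequal pressure will dislodge cells unequally, but every liver has the same limit.

What matters more is that she samples only the beginning of the outflow. Counting intact objects in a short window is risky whenever the damage under study could break them up or hold them back.

Her objects are hepatocytes, and her window closes at 100 ml. She should expect a share of around 40% after 24 hours but only about 5% after 72, so her worst livers would seem better preserved than the moderately injured ones. Whether lysis or late detachment explains this is unsettled.

The plan needs changing, because severely injured livers release their intact hepatocytes later in perfusion. She should divert the first 100 ml, recirculate about 400 ml for three hours, and collect the mixed perfusate before any fresh flush. After concentrating the cells at 200 g and staining, she should rank the groups on this sample, reporting absolute counts beside the shares.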